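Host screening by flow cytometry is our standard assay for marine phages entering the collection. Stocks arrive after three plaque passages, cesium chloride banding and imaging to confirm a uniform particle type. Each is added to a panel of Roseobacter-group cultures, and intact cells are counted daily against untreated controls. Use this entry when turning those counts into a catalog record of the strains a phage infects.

1. Enter cell losses under the stock number, noting that it may hold several phages. The cytometer cannot tell what killed a cell, and phages that look alike can remain together through all our purification steps. This is sparsely documented and has no known rate, so check every stock.
2. Deeply sequence nuclease-treated particles from the screened lot and assemble all clean reads de novo. This is the deciding step, because genomes can differ where shape and density do not. Inspect all viral contigs and unmapped reads so that a minor member is not discarded.
3. If one genome accounts for essentially all viral reads, register one phage within the detection limit and go to step 6, since mixture tests are unnecessary.
4. If there are several genomes, test several new single-plaque lysates with primers unique to each, because even one plaque can carry two. Propagate, resequence and rescreen single-marker lysates. Otherwise, register co-occurring phages.
5. Run those primers on uninfected host, because a resident prophage could supply one genome.
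6. Confirm a titer increase on each affected strain, because cell loss does not prove replication. For mixtures, add genome-specific quantitative PCR, since plaque counts cannot identify the member that multiplied.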